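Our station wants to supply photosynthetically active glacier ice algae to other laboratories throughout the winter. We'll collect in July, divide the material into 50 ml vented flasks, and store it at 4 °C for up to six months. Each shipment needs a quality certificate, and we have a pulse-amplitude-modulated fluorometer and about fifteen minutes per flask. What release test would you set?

A release test stands in for the performance promised to the recipient. If it examines only an early requirement, batches that fail a later one will pass. Pancreatic progenitors grown from stem cells illustrate this: they can carry both accepted identity markers and still produce few insulin-making cells, possibly through altered patterning.

Your most convenient identity marker would be dark-adapted Fv/Fm. It describes the potential of the photosystem II that still fluoresces, whereas your recipients need sustained electron flow. A threshold on it could send out inactive flasks with excellent paperwork.

Stored ice algae can give about 0.5, a value found in active field populations, when electron transport is undetectable. Base release on a rapid light curve, which fits your time allowance. Dark-adapt for a fixed period of at least five minutes, then apply nine 20-second steps to about 3,500 µmol photons m⁻² s⁻¹, having checked that this saturates fresh material. Do it at collection and before dispatch, and print both maximum relative transport rates on the certificate. Certify activity only when transport is measurable. A flask tested solely for Fv/Fm should be labelled "variable fluorescence detected; photosynthetic activity not established".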